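Cells loaded with dobutamine release it through the transporter OCT1. Adding sumatriptan outside ought to hasten release, yet slows it, possibly because sumatriptan enters and occupies the exit route from within.

Peptide searches suffer a comparable loss. Each spectrum receives one identity, so adding unreliable candidate sequences lets impostors displace correct answers. In both, a newcomer appears to take something the original user needs.

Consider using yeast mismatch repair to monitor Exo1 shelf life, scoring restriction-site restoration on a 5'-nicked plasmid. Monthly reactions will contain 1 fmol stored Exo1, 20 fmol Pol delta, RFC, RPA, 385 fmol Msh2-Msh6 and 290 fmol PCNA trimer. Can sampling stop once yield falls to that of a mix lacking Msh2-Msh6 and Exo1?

This rule assumes that an activity persists when its partner must be shared, whereas sharing tends to reduce it. PCNA stands where the transporter or spectrum stood, with Msh2-Msh6 arriving alongside Pol delta. The proposed floor, produced by unhindered strand displacement, is too high, so still-active Exo1 would be declared dead.

A small molar excess of Msh2-Msh6 over PCNA leaves almost no displacement. Its PCNA interaction is responsible, perhaps through competition, and mispair binding is unnecessary. Yield rises again only when nuclease is supplied. Each month, therefore, include Msh2-Msh6 without Exo1. Distinguish normal-sized repair fragments from the slower, flap-bearing fragment made by polymerase alone, and stop sampling when mature product falls to that nuclease-free control.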